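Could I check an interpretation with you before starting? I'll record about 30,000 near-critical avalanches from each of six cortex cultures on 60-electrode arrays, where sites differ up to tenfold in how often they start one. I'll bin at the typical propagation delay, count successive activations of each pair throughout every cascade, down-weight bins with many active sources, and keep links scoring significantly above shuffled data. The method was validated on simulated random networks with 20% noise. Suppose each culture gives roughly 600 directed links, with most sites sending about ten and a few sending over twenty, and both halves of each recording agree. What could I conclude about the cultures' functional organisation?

The main question is whether sites with many outgoing links are simply those that start the most avalanches. More activations give more power to detect links, and this bias would recur in both halves of a recording, so their agreement cannot exclude it.

The counts suggest that the effect is small. Thirty thousand avalanches give an average of 500 initiations per site, and roughly 100 even at the quiet end. Links are also scored throughout each cascade. If an avalanche contains roughly five to ten activations, the average site is active 2,500–5,000 times, mostly through propagation, which greatly dilutes the tenfold difference. Near criticality, ten outgoing links imply a transmission probability of about 0.1 each. A site active only 1,000 times would therefore supply about 100 transmissions per typical link, ample for detection. Unequal initiation could affect the weakest links, but is unlikely to double a site's degree.

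A second concern is that shared drive or indirect paths could create false links. Binning at the propagation delay favours direct steps, and down-weighting crowded bins reduces ambiguous assignments. Near-critical cascades also supply many bins with only one or two sources. Some errors will remain, and validation on random networks does not guarantee the same accuracy in tissue, but ten extra links at particular sites would require substantial, concentrated error.

The supported conclusion is that each culture has a stable, fairly sparse, directed functional network, containing about 17% of the 3,540 possible links, with a few hub-like senders. A uniform random network would have an out-degree of 10 with a standard deviation near 3, so several sites above twenty in every culture indicate real heterogeneity. These links describe preferred routes of propagation between recorded populations. They do not establish individual synaptic connections, a scale-free degree distribution or small-world organisation.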